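Cultured intestinal glands can let go of their dish soon after a wash in magnesium-free buffer, probably because their adhesion proteins need magnesium. The hormone signal then falls because there are fewer glands to supply it. Whenever liquid can remove an attached layer, its absence can pass for a loss of function.

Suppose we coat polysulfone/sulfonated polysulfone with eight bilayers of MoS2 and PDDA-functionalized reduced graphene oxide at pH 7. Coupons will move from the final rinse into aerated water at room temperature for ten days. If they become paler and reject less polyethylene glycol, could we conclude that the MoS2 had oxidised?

Here too, a layer meets liquid and is assumed to stay put. The coating corresponds to the glands, and rejection to the hormone signal. Never-dried coatings on this support can partly peel in water, so both changes could occur without oxidation, and we would underrate the material's chemical stability. No missing ion is implicated here. The remedy is partial drying, which probably brings film and support closer together.

1. After the final rinse, dry coupons at 60 °C for 10 minutes, and only then immerse them.
2. Stop short of dehydrating the support. With this nanosheet polycation, expect to lose roughly a fifth of the permeability.
3. Soak undried coupons alongside, and inspect both sets for bare patches and floating brown film, since the evidence for improved adhesion is only visual.
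4. Measure steady-state rejection before and after storage, and investigate oxidation once detachment is excluded.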